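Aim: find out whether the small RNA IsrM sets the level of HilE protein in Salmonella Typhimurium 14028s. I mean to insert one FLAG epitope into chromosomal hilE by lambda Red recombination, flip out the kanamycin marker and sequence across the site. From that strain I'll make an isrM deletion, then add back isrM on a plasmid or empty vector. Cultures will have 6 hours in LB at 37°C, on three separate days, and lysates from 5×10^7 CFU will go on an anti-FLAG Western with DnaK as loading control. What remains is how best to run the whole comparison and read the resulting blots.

Run the tagged parent, the deletion, the deletion with empty vector and the deletion with the isrM plasmid side by side, with one complete set per day on a single gel. Include untagged 14028s to identify nonspecific bands. If IsrM represses HilE, the FLAG band will be stronger in the deletion, stay strong with empty vector and fall when isrM is restored.

Put the tag at the C terminus, just before the stop codon, so that the 5′ region where a small RNA would usually pair remains native. The tag could alter HilE stability somewhat, but every strain compared carries the same sequenced allele, so the tag alone would not produce a difference that follows isrM.

Keep aeration and starting density alike, record optical density at harvest, and give both plasmid strains the same antibiotic. Use a gel suited to a small protein and a short dilution series to find the linear range for FLAG and DnaK. Divide FLAG by DnaK, express each value relative to that day's parent, and analyse the log ratios with days as the three replicates.

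A reproducible rise that the plasmid reverses means IsrM lowers HilE protein, whether directly or indirectly. A drop below the parental level is reasonable with a multicopy plasmid. A rise without rescue cannot yet be assigned to IsrM, while equal bands mean no detectable control after 6 hours in LB.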